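When extracting bacterial DNA from raw cow's milk, it is common to spin first and then dissolve the pelleted casein with a brief, small dose of EDTA. In a workflow with proteinase K/DNase host depletion, this gives a weaker 16S qPCR signal than adding a larger dose to the whole milk before spinning. Treating the whole milk lowers Ct by nearly two cycles, at the cost of ten times more EDTA. It also prevents a clotted pellet, judging by appearance rather than measurement.

1. Mix 45 mL milk with 3.0 mL of 0.5 M EDTA (pH 8.0) and 2.0 mL TE buffer.
2. Spin at 13,000 × g for 20 minutes at 4 °C. Remove the fat and resuspend the pellet in about 1 mL supernatant.
3. Spin at 16,000 × g for 1 minute and remove supernatant, leaving 100 µL.
4. Add 880 µL quarter-strength Ringer's solution and 20 µL proteinase K (20 mg/mL). Incubate for 30 minutes at 55 °C and 350 rpm.
5. Spin at 5,000 × g for 5 minutes and discard the supernatant, which holds released host DNA. Resuspend the pellet in 80 µL water, 10 µL 10X DNase reaction buffer with MgCl2 and 10 µL DNase I (1 U/µL).
6. Incubate for 20 minutes at 37 °C and 350 rpm, then inactivate for 10 minutes at 85 °C.
7. Extract the DNA, adding lysozyme, mutanolysin and proteinase K before bead-beating.

Steps 4–6 deplete host DNA, so expect about tenfold less total DNA and a higher bacterial fraction.

EDTA disperses casein micelles by binding the calcium that holds them together. One possible explanation for the stronger signal is that less casein reaches the pellet to interfere with proteinase K. The benefit could also come from the larger dose and longer contact, so a more thorough pellet treatment might work equally well. Early addition works either way. Whether the lower Ct reflects more bacterial DNA, better amplification or both is unknown.

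The advantage holds for raw cow's milk at roughly 4–5 log CFU/mL, with host depletion and modified PowerFood extraction. Effects on community profiles are untested, so use one protocol for all samples you intend to compare. For processed or non-bovine milk, or without host depletion, treat the recipe as a starting point with an unconfirmed gain.

To check a different system, split one milk into triplicates of early EDTA and your usual pellet treatment, and keep whichever gives the lower 16S Ct.

By default, add EDTA to raw milk before the first spin.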